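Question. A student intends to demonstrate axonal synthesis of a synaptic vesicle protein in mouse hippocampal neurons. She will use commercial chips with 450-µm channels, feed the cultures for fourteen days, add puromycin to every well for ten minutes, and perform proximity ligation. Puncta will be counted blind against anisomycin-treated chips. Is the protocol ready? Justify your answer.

Model answer. The protocol assigns a product to a compartment while a connected compartment is also making it. Unless exchange is prevented, some output is attributed to the wrong maker. This happens when antibody-secreting cells are loaded together into individual capture particles: antibody crosses the shared liquid, and non-secretors score positive.

The cell bodies are the strong secretors here, and the axons may be collecting their output. Axonal synthesis could be exaggerated, and anisomycin would not reveal this because it suppresses both sources.

The protocol needs revising. In rat cortical neurons, labelling only cell bodies can produce axonal puncta across 750 µm within 15 minutes. The evidence covers just one protein, but her shorter channels and pulse offer no assurance. She should confine puromycin to the axonal wells, keep their volume lower, and fix immediately, retaining an inhibitor-pretreated control. She must then measure crossover both ways, by confirming unlabelled cell bodies in those chips and by counting axonal puncta in sister chips given only somatic puromycin.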